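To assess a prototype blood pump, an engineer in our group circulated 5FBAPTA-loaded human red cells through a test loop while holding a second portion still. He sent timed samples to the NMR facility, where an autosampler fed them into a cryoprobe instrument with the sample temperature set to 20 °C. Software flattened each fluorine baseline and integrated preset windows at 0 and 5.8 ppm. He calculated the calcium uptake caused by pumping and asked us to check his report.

The reported uptake is likely to be an underestimate, however tidy the spectra look. Red cells contain a third form of the indicator, believed to be its calcium complex bound to hemoglobin. At the facility's temperature this signal spreads into the baseline, and a more sensitive probe does not narrow it. It may account for a third or so of the calcium captured.

He should repeat the run, washing each sample in saline without calcium before freeze–thaw lysis. Otherwise calcium from the loop would bind the released indicator. The facility must then record relaxed spectra at 37 °C and return the raw data, because automatic flattening can erase the broad feature near 7.3 ppm and the preset windows exclude it.

Calling that area P, the free area F and the 5.8 ppm area B, he needs f = (B + P)/(F + B + P). A standard addition of the indicator's potassium salt gives its content, C, per liter of cells. Net flux is C × Δf divided by elapsed time, calculated for both pumped and resting cells.

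Since the assignment and the share remain provisional, he should also verify that the three areas account for the indicator loaded.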